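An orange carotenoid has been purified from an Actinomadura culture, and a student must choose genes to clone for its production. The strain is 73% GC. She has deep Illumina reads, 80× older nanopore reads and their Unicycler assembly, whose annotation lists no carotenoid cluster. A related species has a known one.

**1. Most people would first loosen the BLAST thresholds. Why might that fail?**

BLAST cannot find unassembled genes. At extreme GC, Unicycler's short-read graph can exclude complete clusters despite plentiful long reads.

**2. What should precede cloning?**

She should assemble the nanopore reads independently, polish with Illumina, compare both assemblies by nucleotide alignment, and search any recovered regions for candidates.

**3. Is the hybrid necessarily incomplete?**

No, results differ across laboratories. She should check by also mapping raw long reads to the relative's cluster, where continuous coverage indicates presence.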